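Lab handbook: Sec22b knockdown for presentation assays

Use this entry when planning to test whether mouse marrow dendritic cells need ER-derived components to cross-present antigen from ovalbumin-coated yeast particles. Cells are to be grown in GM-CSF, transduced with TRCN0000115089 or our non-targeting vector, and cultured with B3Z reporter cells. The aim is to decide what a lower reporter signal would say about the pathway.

1. Reserve coverslips from both groups on the assay day. Expect this hairpin to strip away nearly all peripheral staining for IRAP and syntaxin 6, the storage endosome markers.
2. Stain for Sec22b plus IRAP, and for Sec22b plus syntaxin 6. TAP and LAMP cannot substitute, because both look normal in affected cells.
3. Use one set of confocal settings throughout, avoiding saturation. Otherwise, differences in brightness cannot be compared.
4. Plot each cell's marker signal against its remaining Sec22b. Both markers weaken as Sec22b falls, so poorly depleted cells can dilute the change in an average.
5. Flag the experiment if depleted cells show marked loss. IRAP knockout by itself gives earlier phagosome maturation and poorer cross-presentation with ER delivery intact. Whether IRAP loss drives any of the knockdown defect remains unsettled, so the flag means that the route is ambiguous. Unchanged markers in well-depleted cells make this confound unlikely.
6. Enter a lower B3Z signal in the record as "reduced by Sec22b knockdown". Add "through ER delivery" only when a separate line of evidence justifies it.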